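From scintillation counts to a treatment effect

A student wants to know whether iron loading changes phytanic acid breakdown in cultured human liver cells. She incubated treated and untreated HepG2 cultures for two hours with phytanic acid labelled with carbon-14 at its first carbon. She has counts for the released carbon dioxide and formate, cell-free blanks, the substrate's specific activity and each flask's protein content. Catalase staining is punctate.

The usual approach divides the treated rate by the untreated rate, which misleads if the pathway is already disabled. That happens in the SV40 large T hepatocyte line IHH. Without PEX7, enzymes carrying peroxisomal targeting signal 2 (PTS2) stay cytosolic, and α-oxidation and plasmalogens are deficient. Catalase import through PTS1 and β-oxidation persist, so thiolase needs staining separately.

Her cells are HepG2, which import the hydroxylase and suit this assay. The ordinary calculation therefore follows.

Each molecule oxidized releases its labelled carbon as formate or carbon dioxide. Let D be their combined disintegrations per minute and B the corresponding blank. With specific activity S in disintegrations per minute per pmol, the amount oxidized is (D − B)/S. For t hours and m milligrams of protein, this gives:

Rate = (D − B)/(S × t × m).

She should calculate treated over untreated rates for each independent experiment and report their geometric mean with its uncertainty. Comparison with control fibroblasts would become necessary if she added plasmalogens, which can be very low in HepG2.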